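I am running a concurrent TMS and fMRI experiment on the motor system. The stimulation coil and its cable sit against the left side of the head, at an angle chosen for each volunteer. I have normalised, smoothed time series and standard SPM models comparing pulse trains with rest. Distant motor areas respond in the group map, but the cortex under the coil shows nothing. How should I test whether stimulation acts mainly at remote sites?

Most people would first loosen the statistical threshold or average the contrast images in a sphere under the coil. Neither helps if those voxels were never estimated. Hardware against the head can reduce local image intensity, as happens with EEG equipment. SPM retains only voxels brighter than 80% of the global mean throughout the series, and the group model uses only those retained in every volunteer. An omitted target looks exactly like an unresponsive one, so the first two steps below matter most.

1. Put each first-level mask and the group mask on an anatomical image. Tabulate the percentage of the target, its opposite counterpart and the remote regions that each covers.
2. Examine everyone's mean functional image. Note whether dark areas coincide with mask gaps and the position of the coil or cable. If brightness and coverage are normal, skip to the last step.
3. If omitted cortex still has signal, compute each volunteer's mean, M, from the normalised, smoothed series. Average these images across volunteers to form G.
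4. Create C = G / M for each person, excluding voxels where M approaches zero, and multiply all of their smoothed volumes by C.
5. Estimate the first-level and group models afresh, then repeat the coverage table.
6. If gaps persist, lower SPM's masking threshold, specify an explicit brain mask and refit. You may well need this, because everyone had the coil in a similar place and rescaling only brings people to the group average.
7. Regress target responses on regional attenuation, 1 − M / G. Rescaling rests on thin evidence from EEG recordings, so this check matters for your setup. A slope suggests continuing contamination, while its absence in a small sample proves little.
8. Compare temporal signal-to-noise across the regions, since brightening an image amplifies its noise equally. If quality and coverage are adequate, test local against remote responses directly.

If the target yields no usable signal, state that the local response could not be assessed, and leave open whether the effect is mainly remote.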